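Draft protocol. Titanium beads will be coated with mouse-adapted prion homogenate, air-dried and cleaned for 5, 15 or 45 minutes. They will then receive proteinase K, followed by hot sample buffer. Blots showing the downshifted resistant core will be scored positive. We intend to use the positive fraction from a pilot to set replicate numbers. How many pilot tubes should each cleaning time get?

Comments. The pilot inherits a yes-or-no rule based on how positives usually appear. If one class of real positives looks different, replication only makes the undercount more precise. In mammary cell culture, counting visible organoids misses progenitors that make small clones, however many wells are inspected.

Here the class at risk is protein digested while attached to metal. Scoring it negative would flatter short cleaning times and give the wrong replicate estimate.

On stainless steel, resistant prion protein can survive as weaker bands without the usual 6–8 kDa shift, perhaps because cleavage sites are shielded. The evidence is narrow, and titanium may differ, so settle the scoring before allocating tubes.

1. Prepare uncleaned infected and uninfected titanium beads identically.
2. Run these and both free homogenates with and without 25 µg/mL enzyme, shaking for 30 minutes at 37°C.
3. Confirm that both bead types give clear undigested signal, infected homogenate shifts, and both uninfected samples clear. Titrate the enzyme if they don't.
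4. Count persistent signal on infected beads at either position, and size the pilot using that definition.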